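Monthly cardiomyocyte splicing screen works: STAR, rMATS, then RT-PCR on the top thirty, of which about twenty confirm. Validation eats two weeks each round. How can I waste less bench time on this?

Your best saving is probably to filter harder and test fewer events, using your past rounds to set the rules. Two thirds confirming is respectable, but the failures often share features you can spot before ordering primers.

1. Spend an afternoon tabulating past candidates by outcome, junction coverage, inclusion difference and replicate spread. Choose cutoffs on the older rounds and test them on the latest two, counting the real hits you would have lost. Keep failed PCRs separate from clean negatives, since they need a different fix.

2. Rank by effect size once events pass FDR below 0.05, because tiny P values often just reflect high expression. Start with an inclusion difference of at least 0.15, at least 20 junction reads in every sample, and no overlap between groups.

3. Look at sashimi plots for the survivors. Drop events driven by one replicate and duplicate entries for the same exon. With conditions pooled, require split reads across every defining junction, including both inclusion junctions of a cassette, because rMATS can build significant events from annotated isoforms your cardiomyocytes never make. Check whether this would have caught past failures that gave only one band. Complex regions of genes such as TTN usually need a custom assay.

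4. Test only what you will follow up, perhaps twelve to fifteen events. If the aim is a reliable catalog, a random handful from the filtered list estimates its quality better than the top thirty.

5. Standardize the bench work. Design primers in batches for one annealing temperature near 60°C and products of about 100 to 400 bp, order them in plates, and keep working pairs for recurring hits. Prepare cDNA while sequencing runs, use about 26 to 30 cycles, and read the products by capillary electrophoresis if available. Allow each failed assay one retry.

If you validate in fresh differentiations, check a maturation-sensitive event such as TNNT2 exon 5 first, since differences in maturity can hide or mimic a hit.

Should you need all thirty every month, targeted amplicon sequencing is worth considering when the same events recur. For changing targets, pooling two rounds into one plate-based run saves setup time, at the cost of slower answers.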